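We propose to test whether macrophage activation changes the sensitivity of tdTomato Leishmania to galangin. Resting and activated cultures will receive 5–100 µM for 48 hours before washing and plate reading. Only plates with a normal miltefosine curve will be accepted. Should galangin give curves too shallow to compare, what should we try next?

Review: Most readers would suspect an unresponsive reporter, but your miltefosine criterion excludes that. I am more concerned that the treatment is itself fluorescent. Anything sharing a detection channel with the target inflates the estimate, especially when the target is scarce. In NMR of fecal extracts, a variable hump beneath the peaks gets counted as metabolite and can create false group differences.

Here, galangin's light would pass for surviving parasites and flatten both curves, perhaps unequally. Higher doses would make matters worse.

Flavonol aglycones can mask even red tdTomato in macrophages, galangin from roughly 30 µM, probably through cell-associated compound. Washing and blanks may not help. Plan Giemsa-stained slides for both conditions, count amastigotes in 200–500 macrophages per culture, and fit each IC50 against its own vehicle control. Retain fluorescence only at doses that leave uninfected cells, resting and activated, no brighter than vehicle does.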